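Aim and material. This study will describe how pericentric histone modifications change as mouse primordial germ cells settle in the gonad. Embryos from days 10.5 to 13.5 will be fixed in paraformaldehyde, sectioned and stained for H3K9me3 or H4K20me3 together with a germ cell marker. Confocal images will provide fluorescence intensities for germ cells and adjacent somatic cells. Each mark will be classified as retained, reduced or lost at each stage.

Before staining, we will post-fix cryosections on the slide in 4% paraformaldehyde for 30 minutes at 37 °C. Without this step, day 11.5 germ cells can appear to lack marks that they retain. Somatic cells stain normally regardless, so normalising to them cannot correct the error. Antigen retrieval will not be used as a substitute.

Support for this treatment in sections is qualitative and limited. We will therefore include adjacent slides post-fixed for ten minutes at room temperature to expose fixation dependence, and reserve fresh gonads for drying-down nuclear spreads, which are more consistent.

Germ cells will be identified by OCT4, or by TRA98 at day 13.5. At identical imaging settings, we will compare mean intensities across whole nuclei and within above-background regions coinciding with dense DAPI. Small, faint DAPI foci will not count as heterochromatin loss, because germ cell pericentromeres cluster less.

Every difference will be checked in spreads. A mark will be classified as lost only when it is absent from both spreads and extensively fixed sections.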